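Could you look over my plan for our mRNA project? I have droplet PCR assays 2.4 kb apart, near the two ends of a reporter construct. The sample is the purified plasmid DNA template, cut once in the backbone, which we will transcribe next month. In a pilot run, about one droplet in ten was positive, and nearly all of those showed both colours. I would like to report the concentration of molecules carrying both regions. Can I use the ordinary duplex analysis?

Yes, the ordinary analysis is right. Two-ended measurements can mislead when RNA has to be reverse transcribed, because split or incomplete copies make whole molecules look broken. That can happen in one-step and two-step workflows, with unexplained variation among labs. Your sample is plasmid DNA and goes directly into droplets, so that source of error is absent.

1. Mix the template by gentle pipetting. If your usual protocol adds a restriction enzyme, confirm that it cuts neither within nor between the amplicons.
2. Prepare replicates at the pilot dilution and at a further dilution, along with a no-template control. Your pilot is already below a sensible ceiling of 20% positive droplets.
3. Use your normal probe supermix, starting with each primer at 900 nM and each probe at 250 nM.
4. Generate droplets, seal the plate, cycle and read. Check that the clusters separate cleanly.
5. Take f as the double-positive fraction of all accepted droplets. At this loading, −ln(1 − f) approximates molecules carrying both regions per droplet. The software's linkage calculation will also remove the small contribution from chance pairs.
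6. Divide by droplet volume and multiply by all dilution factors, including dilution into the reaction.
7. Confirm that both dilutions give the same stock concentration and a similar double-positive share.

A few single-colour droplets are normal and can reflect shearing or an occasional failed amplification. Under about 6% of positives is achievable with full-length DNA, so your pilot sounds consistent with a good template. Report the result as copies containing both assayed regions, since the probes say nothing about sequence outside them.

You need no RNA control for this measurement. If you assay the transcript next month, check that workflow on RNA of known integrity then.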